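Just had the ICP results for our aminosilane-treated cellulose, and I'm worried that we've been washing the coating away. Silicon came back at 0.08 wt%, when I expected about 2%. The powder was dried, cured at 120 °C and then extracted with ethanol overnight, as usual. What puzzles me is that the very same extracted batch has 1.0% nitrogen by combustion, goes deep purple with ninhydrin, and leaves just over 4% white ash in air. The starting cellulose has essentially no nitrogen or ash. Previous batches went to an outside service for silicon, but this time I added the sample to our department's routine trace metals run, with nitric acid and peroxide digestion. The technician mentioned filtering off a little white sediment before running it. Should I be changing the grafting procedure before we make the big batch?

Don't change the grafting yet. The low silicon almost certainly comes from the digestion. Nitric acid and peroxide turn the siloxane coating into insoluble silica, so your silicon was very likely the white sediment that was filtered off.

Your other results agree well. For a silane with one nitrogen per silicon, 1.0% nitrogen corresponds to 2.0% silicon, which would leave 4.3% silica as ash. Ninhydrin also confirms that amines survived the extraction.

To settle it:

1. Send the same extracted batch to your previous service, with an earlier good batch if you have one. Ask for total silicon by ashing and alkaline or lithium borate fusion. Closed-vessel digestion with HF also works in a lab equipped for it, but open evaporation loses silicon.
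2. For a quicker check, ash about 1 g of dried sample, ramping slowly to 800 °C, alongside untreated cellulose. Multiply the net ash percentage by 0.467 to estimate silicon. Your existing ash already gives about 1.9%.
3. If the technician kept the filter, check the sediment for silicon by EDS or XRF, provided the filter isn't glass or quartz fibre.

I'd go ahead with the big batch, using nitrogen and ash as routine checks. On future submissions, mention that the sample contains siloxane and must be completely dissolved.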